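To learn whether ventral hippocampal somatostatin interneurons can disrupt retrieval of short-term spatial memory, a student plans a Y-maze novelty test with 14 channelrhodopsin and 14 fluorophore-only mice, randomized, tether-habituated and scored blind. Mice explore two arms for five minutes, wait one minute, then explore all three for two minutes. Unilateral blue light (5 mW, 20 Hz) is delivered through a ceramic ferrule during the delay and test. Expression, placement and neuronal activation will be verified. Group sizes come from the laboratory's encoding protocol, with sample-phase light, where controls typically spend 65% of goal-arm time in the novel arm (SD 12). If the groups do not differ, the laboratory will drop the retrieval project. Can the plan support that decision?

The decision rests on a null, so I need to know whether a real disruption would show. Randomization, habituation and blind scoring cover the usual biases, and verification will catch failed activation. Unilateral stimulation leaves one hippocampus available, which limits a negative conclusion to this manipulation.

With 14 per group and an SD of 12, the standard error of the difference is about 4.5 points. Falling from 65% to chance gives 15 points, detectable with nearly 90% power. That is adequate for abolished preference, provided controls really reach 65%.

But that figure comes from mice illuminated during the sample phase and tested with the light off. These controls will be choosing arms with it flashing. Ceramic ferrules can glow, mice can see blue flicker, and no shielding is mentioned. The flicker would first appear after sampling, so it could distract them or make the familiar arm look new, weakening the very contrast the test measures. Tether habituation doesn't cover that.

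Does the fluorophore group take care of it? It equalizes light and heating, which protects against a false positive. However, if light pushes both groups toward 50%, there is little preference left for the interneurons to disrupt. With controls at 56%, even complete disruption gives only six points, and power falls to about one in four. I don't know that this will happen, but the encoding data can't exclude it, and it would produce exactly the result that ends the project.

So I wouldn't accept a lack of difference alone as the stopping rule. I would shield the ferrule and connector, and confirm in a separate control pilot that preference survives the actual delay-and-test illumination. Then I would run the comparison, dropping the project only if its controls clearly prefer the novel arm and the confidence interval for the group difference excludes a loss worth pursuing. If both groups sit near chance, retrieval remains untested.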